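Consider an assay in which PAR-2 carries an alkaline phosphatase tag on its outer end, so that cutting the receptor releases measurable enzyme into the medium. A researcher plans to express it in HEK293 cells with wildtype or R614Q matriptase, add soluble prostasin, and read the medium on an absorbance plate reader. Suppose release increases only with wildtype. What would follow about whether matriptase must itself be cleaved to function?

Begin with what produces a reading. Release above background requires both a capable protease system and conditions that let it act. A flat reading can result from the absence of either.

Next consider the positive control. Wildtype can be converted to the cleaved enzyme, so its response shows that soluble prostasin suits a cleavable matriptase. R614Q remains a zymogen while retaining its catalytic residues. The control says nothing about whether that form has been given what it needs.

This distinction has real consequences. In HEK293 cells with a PAR-2 signaling reporter, soluble prostasin stimulates wildtype and fails with R614Q, but R614Q signals when active, membrane-anchored prostasin and HAI-1 are coexpressed. In fibroblasts, R614Q also supports PAR-2 cleavage with coexpressed active prostasin. The supposed result therefore cannot prove that activation cleavage is required. Since the failure of soluble protein is known from the signaling reporter, the release assay needs its own comparison, which follows from the argument.

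1. Supply conditions in which the zymogen is known to work by cotransfecting full-length, active prostasin with an intact anchor. The 24-well reporter recipe uses 100 ng each of prostasin, matriptase, HAI-1 and PAR-2 plasmids per well. For companion signaling wells, add 50 ng of serum response element firefly reporter and 20 ng of Renilla reporter.

2. Place soluble-treated wells on the same plate, and hold HAI-1 equal so that unequal inhibition cannot explain a difference.

3. Compare each format with matching wells without matriptase, because only the extra release can be credited to its presence.

4. Include S805A matriptase and S238A prostasin to test the need for each catalytic serine, and each protease alone to test the need for its partner.

5. Read the two R614Q comparisons together. If extra release occurs only with cotransfection, conclude that soluble addition missed real activity, and adopt coexpression for testing this mutant.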